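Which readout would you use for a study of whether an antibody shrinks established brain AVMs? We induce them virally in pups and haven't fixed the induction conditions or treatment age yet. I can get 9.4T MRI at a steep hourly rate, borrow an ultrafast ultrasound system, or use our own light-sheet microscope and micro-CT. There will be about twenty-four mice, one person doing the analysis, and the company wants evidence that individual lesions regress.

I'd use serial MRI, because showing regression means measuring the same lesion before and after treatment.

1. Pilot induction in a few extra mice, aiming for one to three separate, MRI-visible lesions that persist untreated. Rare hits suffice, so ordinary vector doses can kill pups. For AAV-PHP.V1-CAG-DIO-KRAS(G12D) with tamoxifen in P5 Cdh5-CreERT2 mice, try 1e7, 3e7 and 1e8 genome copies each. Allow for lesion-free mice.

2. Scan at about six weeks, then randomise by lesion volume to antibody or isotype control. Use 3D time-of-flight angiography at roughly 100 µm, plus T2 and T2* for bleeding.

3. Rescan after four weeks, budgeting about 36 hours overall. Measure blind, accounting for lesions sharing a mouse.

4. Finish with contrast-perfused micro-CT, since slower flow can mimic shrinkage on angiography.

Ultrafast ultrasound is better for frequent flow measurements if you can keep it throughout, but may need cranial windows. Light-sheet suits lesions too small for MRI, but only shows group differences.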